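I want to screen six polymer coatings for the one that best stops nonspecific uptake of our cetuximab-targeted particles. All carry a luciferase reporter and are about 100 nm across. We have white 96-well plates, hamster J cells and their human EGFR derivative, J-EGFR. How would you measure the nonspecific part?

Best answer: The tempting choice is the parental line, but that means assuming what a stock expresses. Established lines have their own inventories, whose effects get blamed on your treatment. HepG2 liver cancer cells, for instance, barely transcribe the usually widespread enzyme NSD1, so a fruitless knockdown can look like poor transfection.

Your surprise could run the other way. J cells stain with anti-human EGFR antibody and can support weak, cetuximab-blockable delivery, probably via hamster EGFR, even though cetuximab ignores the mouse receptor. You might reject a coating as sticky because it preserves targeting.

Score each coating on J-EGFR cells with the receptor blocked. Add free cetuximab an hour ahead, keep it present, and titrate from around 80 µg/mL until inhibition levels off. What remains above vehicle is your nonspecific estimate. If you include J cells, run them blocked and unblocked too before counting their signal against a coating.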